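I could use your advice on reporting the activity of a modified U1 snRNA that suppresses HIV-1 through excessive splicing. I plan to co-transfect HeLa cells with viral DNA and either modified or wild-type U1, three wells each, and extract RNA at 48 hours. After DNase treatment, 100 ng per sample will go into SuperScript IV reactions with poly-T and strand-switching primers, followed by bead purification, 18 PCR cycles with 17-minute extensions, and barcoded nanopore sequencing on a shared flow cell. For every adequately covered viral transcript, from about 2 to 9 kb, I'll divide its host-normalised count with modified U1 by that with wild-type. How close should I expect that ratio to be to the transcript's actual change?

You should expect the ratio to track each transcript's actual change relative to host RNA, within the scatter of your replicates.

The natural worry is length bias. Reverse transcription, bead purification, PCR and nanopore sequencing can together recover a 2 kb transcript far more efficiently than a 9 kb one. To distort your ratio, however, recovery of the same transcript would have to differ between conditions. If a long RNA is recovered at one tenth the efficiency of a short one, that factor appears in both numerator and denominator, and a fourfold fall still reads as fourfold. Modified U1 changes how much of each isoform is made, but a given isoform keeps its length and sequence. Your samples also share the RNA input, chemistry, moderate cycle number and flow cell, and 17-minute extensions leave ample time to copy 9 kb. There is little reason for the efficiencies to diverge appreciably.

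Poor recovery mainly costs precision. As a rough guide, 100 reads in each condition give about 14% counting error on the ratio, and 1,000 give about 4.5%, with variation in transfection adding to that.

So the straightforward reading holds. Report each adequately covered transcript's host-normalised fold change, with a confidence interval calculated on the log scale from the three wells per condition. These ratios need no length correction anywhere in your 2 to 9 kb range.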